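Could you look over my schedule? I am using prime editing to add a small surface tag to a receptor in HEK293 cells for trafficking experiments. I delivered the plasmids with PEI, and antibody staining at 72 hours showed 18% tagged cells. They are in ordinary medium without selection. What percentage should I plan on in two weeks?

Most people would carry 18% forward because edits are inherited. Expect less, even with a harmless tag, since heavily transfected cells probably die or lag. Evidence is limited, so stain every three days and plan from the stable value.

Sort tagged and untagged cells, let them recover, and follow a 1:1 mixture for twelve days. If it holds while your original culture declines, suspect delivery. Switch to a gentler reagent or integrate a selectable editor under CAG rather than CMV. Should editing stay low, check editor expression before changing guides.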